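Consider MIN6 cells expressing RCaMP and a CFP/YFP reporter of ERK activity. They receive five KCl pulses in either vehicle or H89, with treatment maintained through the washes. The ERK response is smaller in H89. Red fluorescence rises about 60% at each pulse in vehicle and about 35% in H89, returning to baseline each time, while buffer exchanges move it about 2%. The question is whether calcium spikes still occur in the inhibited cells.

Score the spikes directly from RCaMP. This indicator becomes misleading when a treatment leaves its trace flat or barely distinguishable from noise, because its modest affinity lets small calcium rises pass unseen. Such a trace calls for a high-affinity sensor, such as YC-Nano50, in separate cells. Here, however, every pulse in H89 produces a reversible rise more than ten times the exchange artifact. RCaMP resolves the events in both conditions, and a second indicator is unnecessary.

Subtract background from each cell's red signal and divide by its mean before stimulation. Count a spike wherever the normalized intensity rises with a KCl pulse, exceeds the buffer response, and falls again on washing. Summarize the fraction of pulses answered in each condition.

The conclusion is that spikes persist under H89, as measured in the very cells that supplied the ERK data. Report the lower peaks as fluorescence changes, since an uncalibrated, nonlinear indicator does not give the proportional change in calcium. These recordings alone also do not explain why the ERK response weakened.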